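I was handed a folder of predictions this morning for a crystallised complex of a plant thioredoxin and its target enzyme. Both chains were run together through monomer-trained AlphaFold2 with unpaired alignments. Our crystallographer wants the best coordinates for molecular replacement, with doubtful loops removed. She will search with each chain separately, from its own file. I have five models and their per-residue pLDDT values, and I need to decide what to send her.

Do I need interface energies? I would if I were judging the docking, since this setup can put confidently folded chains in the wrong pose. Energy after constrained relaxation tends to catch that better than interface pLDDT or pTM, although reports differ and I would check it on solved complexes.

But she is placing each chain independently. The predicted pose gets thrown away, and the diffraction data determine the arrangement. I only need good folds, so pLDDT is appropriate. I will pick the most confident copy of each chain, trim its low-confidence stretches and send both files.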